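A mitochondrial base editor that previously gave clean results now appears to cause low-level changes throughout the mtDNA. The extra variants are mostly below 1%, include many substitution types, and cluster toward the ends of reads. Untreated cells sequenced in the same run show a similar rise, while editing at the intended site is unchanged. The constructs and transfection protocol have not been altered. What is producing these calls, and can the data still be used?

These calls are almost certainly sequencing or library artefacts. The untreated cells share them, and true off-target editing would be dominated by one substitution class (C to T and G to A for a DdCBE), with no preference for read ends.

The likely sources, in order, are:

1. Base quality fell in late cycles. Look for errors rising with cycle number, especially in read 2, and a raised PhiX error rate. Trim the poor tails or resequence.
2. Short inserts allowed adapter read-through. Check insert sizes and adapter content, then trim adapters and fragment less next time.
3. Library preparation introduced end-repair errors or damage. Suspect this if mismatches have high quality scores and PhiX is normal. Clip 5 to 10 bases from each end, or remake the libraries.

First, put an old clean dataset through the current pipeline to exclude a software change. Then reprocess all samples identically, requiring base and mapping qualities of at least 30 and support from both strands.

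The on-target measurements are usable. Off-target analysis is also reasonable if filtering returns the controls to their former baseline, with each site compared against the same-run untreated sample. Otherwise, report a detection limit based on those controls and resequence before making claims below 1%, including a previously clean library to separate run problems from preparation problems.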